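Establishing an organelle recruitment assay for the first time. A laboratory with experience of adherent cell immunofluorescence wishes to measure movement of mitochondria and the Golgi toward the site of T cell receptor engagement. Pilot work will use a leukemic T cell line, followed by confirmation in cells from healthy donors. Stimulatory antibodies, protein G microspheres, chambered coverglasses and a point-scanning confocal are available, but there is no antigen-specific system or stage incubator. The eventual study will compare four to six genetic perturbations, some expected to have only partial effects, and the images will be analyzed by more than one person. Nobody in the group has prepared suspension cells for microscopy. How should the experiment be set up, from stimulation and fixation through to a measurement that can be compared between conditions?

I would use antibody-coated coverglass and a fixed endpoint. Jurkats, the usual leukemic line, can readily engulf anti-CD3 beads, and organelles beside an internalized bead can look recruited without a surface synapse. Donor cells can engulf beads too, so use glass for both.

- Coat eight-well chambers with anti-CD3 and anti-CD28 (10 µg/ml each) overnight at 4°C, then wash. Anti-MHC class I or poly-L-lysine wells provide control contacts.
- Gently add about 150,000 cells per well in warm serum-free medium. Pilot 10, 20 and 30 minutes at 37°C.
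- Add warm formaldehyde directly to 4% for 15 minutes. Wash by pipette, leaving liquid behind, because these cells detach easily.
- Permeabilize with 0.1% Triton, block, and stain TOM20, GM130, actin and DNA. Prefer directly conjugated primaries, since anti-mouse secondaries bind mouse coating antibodies.
- Collect stacks of random fields at 0.2 µm steps, scoring every isolated cell.

For each organelle, measure the fraction of background-subtracted fluorescence in the third of the cell volume nearest the glass. Record cell height too, since spreading flattens cells. A continuous measure detects partial effects better than yes/no scoring. Use one script, blinded filenames and a shared practice set to align analysts.

Aim for 70 cells per condition in at least three experiments, treating experiments or donors as replicates. Establish separation between control and stimulatory surfaces before testing perturbations, and repeat the time course in donor blasts, whose extra cytoplasm makes them easier to measure than resting cells.

Your protein G beads (roughly 5 µm, 1:1 with cells, settled on poly-L-lysine) remain an option if uptake proves rare. Check with fluorescent anti-mouse IgG after fixing but before permeabilizing, which leaves enclosed beads unlabeled, and score only external contacts. Protein G captures staining antibodies, so block with excess human IgG before organelle staining.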